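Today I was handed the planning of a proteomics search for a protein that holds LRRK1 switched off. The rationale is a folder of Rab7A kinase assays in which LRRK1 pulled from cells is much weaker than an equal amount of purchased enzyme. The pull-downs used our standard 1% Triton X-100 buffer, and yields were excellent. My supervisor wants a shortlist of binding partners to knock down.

Before hunting an inhibitor, I need to know whether we created this gap ourselves. Triton can leave LRRK1 underactive while its yield looks perfect. I'll repeat the pull-down alongside matched cells lysed in 0.3% CHAPS and washed without Triton, then compare (phospho-Rab7A / total Rab7A) / LRRK1 with the purchased enzyme. CHAPS or 1% digitonin should narrow the gap, though the evidence is preliminary. If it closes, our search loses its rationale. For any later cellular phospho-Rab7A blots I'll keep Triton, because those alternatives recover only about half as much substrate.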